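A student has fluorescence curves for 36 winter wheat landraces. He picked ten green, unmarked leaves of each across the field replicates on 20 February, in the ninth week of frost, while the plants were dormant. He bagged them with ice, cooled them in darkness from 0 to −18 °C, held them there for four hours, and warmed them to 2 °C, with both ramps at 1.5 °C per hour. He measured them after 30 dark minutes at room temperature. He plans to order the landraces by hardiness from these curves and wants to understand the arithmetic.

The curves describe leaves, so we first need grounds for applying them to plants. That link is weak when wheat is sampled just after hardening, possibly because its thylakoids have yet to experience natural freezing. These leaves were picked in the ninth week of frost, so he can proceed as planned.

A saturating flash progressively closes photosystem II reaction centers, raising fluorescence from Fo to Fm. Freezing injury shrinks this rise. The fraction of absorbed energy that open centers trap is φPo = 1 − Fo/Fm.

Take Fo as a proxy for absorption per unit leaf area. Trapping per area is then TRo/CS = φPo × Fo. Whatever is left is dissipated, giving DIo/CS = Fo − TRo/CS.

At 2 ms, fluorescence reaches FJ. Its relative height, VJ = (FJ − Fo)/(Fm − Fo), estimates the share of trapped energy that fails to move an electron onward. Transport is therefore ETo/CS = TRo/CS × (1 − VJ).

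The reading at 300 µs gives the initial slope, Mo = 4(F300 − Fo)/(Fm − Fo), and Mo/VJ estimates trapping per center. Dividing trapping per area by trapping per center gives centers per area, RC/CSo = φPo × Fo × VJ/Mo. Using Fm as the absorption proxy gives RC/CSm = φPo × Fm × VJ/Mo.

Tolerant leaves keep more working centers, so he sorts landrace means from high to low on trapping, transport and both densities.

Injured leaves waste more energy, so those four should fall as dissipation rises across landraces, with correlations near −0.4 to −0.8. They should also rise with transport per center, (Mo/VJ)(1 − VJ). Failing the first routine check would suggest too little acclimation, while failing the second would merely hint at field injury. These checks are empirical and provisional, and any important selection deserves a whole-plant regrowth test. His existing curves are the right material to analyze.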